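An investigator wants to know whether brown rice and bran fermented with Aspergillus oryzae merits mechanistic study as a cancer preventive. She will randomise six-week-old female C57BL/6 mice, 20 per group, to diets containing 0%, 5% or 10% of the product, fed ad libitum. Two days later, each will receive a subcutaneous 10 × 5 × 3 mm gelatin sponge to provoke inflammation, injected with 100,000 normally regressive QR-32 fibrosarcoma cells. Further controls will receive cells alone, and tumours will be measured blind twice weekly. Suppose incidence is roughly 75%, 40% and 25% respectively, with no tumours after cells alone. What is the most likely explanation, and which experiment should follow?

The absence of tumours after cells alone shows that growth depends on the sponge. It recruits neutrophils and macrophages, whose oxidants and growth signals help QR-32 cells survive and become progressively growing tumours. A graded fall from 15 to eight to five mice out of 20 therefore points first to interference with that inflammatory support.

One alternative is that the mice eat less of the supplemented diets, since energy restriction suppresses tumours. Cutting incidence by two thirds would probably require a substantial deficit, visible in body weight, and that is unlikely with 5% or 10% of a rice product in an adequate diet. Recording intake and weight will check it.

The product might also act directly on the tumour cells or strengthen their immune rejection. Incidence alone cannot separate these possibilities from reduced inflammation, but either would still be a real protective effect. They affect the design of the follow-up more than the decision to pursue it.

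The likeliest explanation is that the product dampens sponge-induced inflammation and so reduces inflammation-driven progression, which merits mechanistic study. She should next implant sponges in mice on the same diets and recover them during the first week, for example on days 1, 3 and 5, to count and type the infiltrating cells and measure inflammatory mediators and oxidative damage. Including sponges without tumour cells will isolate the host response, while blood counts will distinguish reduced recruitment from leukocyte depletion. A parallel arm given an already progressive QR-32 derivative without a sponge would test for general tumour inhibition. I would expect less early inflammatory infiltration with increasing dose, and comparatively little effect on the already progressive cells.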